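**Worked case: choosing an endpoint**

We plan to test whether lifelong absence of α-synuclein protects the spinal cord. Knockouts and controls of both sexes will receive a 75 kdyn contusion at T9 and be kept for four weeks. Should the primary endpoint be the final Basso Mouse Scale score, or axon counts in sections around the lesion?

The first endpoint requires the animal to turn surviving tissue into a signal. Any manipulation that affects such a conversion can masquerade as a change in the thing measured. Thus bright dye in gut organoids may reflect faster enzymatic activation, although it is read as weaker export.

Here the conversion is stepping, which probably depends more on dopamine after injury. Knockouts can finish two points behind despite better sparing and normal activity, so protection would look like harm.

Choose the counts, extending about 600 µm from the epicentre. To interpret the walking, score both genotypes on days 7 and 14, before and 15 minutes after the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally). A brief gain in knockouts alone, with activity unchanged, would point to surviving circuits that lack drive.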